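Does a reagent stop at the job we give it? A chemist heating a biaryl with thiolate to uncover two thiol groups may instead lose one sulfur and obtain a dibenzothiophene ring, possibly because the new ring is aromatic. The evidence for this is narrow.

A biologist cutting DNA chemically at guanine and adenine may get additional cuts wherever aminoallyl-dU replaces thymine. The mechanism is unknown, but again a structure presumed to be a bystander reacts, and its products are easily misnamed.

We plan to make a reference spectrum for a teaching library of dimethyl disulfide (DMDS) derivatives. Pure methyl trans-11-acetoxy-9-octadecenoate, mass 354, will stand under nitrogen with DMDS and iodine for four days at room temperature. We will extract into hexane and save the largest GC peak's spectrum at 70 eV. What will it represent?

This plan trusts a reagent to distinguish between neighbouring reactive groups. Where it cannot, side products may outgrow the intended one.

| Treatment | Overlooked site | Misreading |
|---|---|---|
| Hot thiolate | Aryl–sulfur bond | New ring called a dithiol |
| DNA cleavage | Modified base | Extra band called guanine |
| DMDS and iodine | Allylic acetate | Substitution product called an adduct |

The library could thus acquire a mislabelled entry, although analogy alone cannot supply the products.

For allylic acetates, these are known. About 60% becomes a pair of mono(methylthio) alkenes, here of mass 342, while tris(methylthio) compounds at 436 reach only about 25%. Scan across the main peak for m/z 185 and 243, and label it as a mixture of allylic thioethers if they are unresolved. For a normal bis(methylthio) reference, treat the free alcohol for one day instead. Keep that adduct away from acid hydrolysis, which would leave mostly thioethers again.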